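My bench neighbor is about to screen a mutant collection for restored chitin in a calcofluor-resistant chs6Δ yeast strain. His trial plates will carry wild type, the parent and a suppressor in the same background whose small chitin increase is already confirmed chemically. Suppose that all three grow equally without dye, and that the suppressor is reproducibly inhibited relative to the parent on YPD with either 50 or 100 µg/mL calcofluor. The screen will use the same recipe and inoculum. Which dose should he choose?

He should choose 50 µg/mL and stay with YPD. The usual worry about that plate is that an export-blocked strain with partly restored chitin can look just as resistant as its parent. This happens in YPH499 chs6Δ, and it is the reason for adding buffered synthetic complete medium when looking for weak suppressors. The conditions that work can change with the background and the recipe, however.

In his case, a suppressor with a small, confirmed chitin increase separates from the parent at the lower dose, under the very conditions that he will use. The plate is detecting the kind of change he wants, so he has no reason to switch media.

The lowest dose that makes this distinction is the one to use. Doubling it is unnecessary, and limited evidence suggests that YPD with 100 µg/mL can inhibit a trafficking mutant with no extra chitin.

He should carry the parent and the weak suppressor through each batch, keep matching dye-free plates, and measure chitin in any hit that will support an important claim. He can pour the screen on YPD with 50 µg/mL calcofluor.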